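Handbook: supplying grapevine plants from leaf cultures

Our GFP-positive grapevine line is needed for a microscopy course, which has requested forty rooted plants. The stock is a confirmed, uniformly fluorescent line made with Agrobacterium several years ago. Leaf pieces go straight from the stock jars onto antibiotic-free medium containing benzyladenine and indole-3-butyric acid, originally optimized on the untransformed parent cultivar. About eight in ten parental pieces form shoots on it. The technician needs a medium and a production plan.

A hasty plan would treat this as a new transformation and budget thousands of explants for a hormone screen. That effort is warranted when freshly inoculated cells must regenerate under selection and a medium chosen on untreated leaves gives only fluorescent callus. Different auxins should then be compared in fine dose steps. These leaves, however, go directly from established stock to antibiotic-free medium. They face neither infection nor selection and already carry the transgene, so use the ordinary procedure.

1. Take young, healthy leaves from clean stock and check their fluorescence. This catches mislabeled jars before any work is invested.
2. Prepare the standard medium with its usual hormones. The parent's performance is a reasonable guide because the cultivar and culture conditions match.
3. Calculate the explants needed as plants required divided by the product of regeneration rate and later survival. If you provisionally allow for losing half during rooting and hardening, 40/(0.8 × 0.5) gives 100 pieces. Substitute your own survival figure when you have one.
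4. Spread the pieces over ten plates, prepared on two days, so that one contamination event cannot ruin the order. Add a plate of parental leaves to help distinguish a bad medium batch from poor stock.
5. Follow the usual lighting schedule and transfer every two weeks to keep the medium fresh. Count responding pieces at the normal scoring date, and start more if the count is low.
6. Elongate and root healthy shoots on the routine media. Several may come from one piece, because the course needs copies of a line and has no use for independent insertion events.
7. Check fluorescence and appearance again, since tissue culture occasionally produces silenced or abnormal plants. Harden the rest gradually to limit wilting, and keep a few spares.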